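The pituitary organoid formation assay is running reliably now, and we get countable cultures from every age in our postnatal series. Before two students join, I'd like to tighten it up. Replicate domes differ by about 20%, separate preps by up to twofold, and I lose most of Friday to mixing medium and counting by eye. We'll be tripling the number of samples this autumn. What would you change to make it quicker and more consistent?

I'd batch the medium and automate counting first, then work on prep consistency. A 20% spread between domes is fairly ordinary, so the twofold difference is where you'll gain most.

1. Make single-use frozen aliquots of combined growth factors, and add them to basal medium weekly. Reserve enough of one gel lot and one batch of any conditioned medium for the autumn. If you use full adult medium throughout, check it before batching, since it can suppress neonatal mouse organoids and mask age differences. Split three preps per age between it and your supplemented base with only RSPO1, EGF, SB202190 and cholera toxin at your usual doses. Intermediate ages are less predictable, so adopt this simpler mix if neonatal yield rises and all other ages hold up.

2. Image whole domes on a fixed day and count with Fiji or OrganoSeg, using one size cutoff, such as 50 µm. Check it against about 20 manually counted domes spanning your ages.

3. Fix the enzyme lot, digestion time for each age, trituration and time to plating. Count live cells twice, since counting error affects every dome, and log yield and viability.

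4. Plate three or four domes from one cold master mix with 20% excess, reverse pipetting and remixing between domes.

5. Include several ages in every session and analyse with prep day as a block. Put extra effort into independent litters, since more domes won't reduce variation between preps.

6. Run a frozen reference batch of organoid cells each time. If it shifts with your samples, suspect reagents or plating; otherwise, look at dissociation or the animals.

Compare the old and new workflows once before switching, and have each student process split samples alongside you until your counts agree within about 20%.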